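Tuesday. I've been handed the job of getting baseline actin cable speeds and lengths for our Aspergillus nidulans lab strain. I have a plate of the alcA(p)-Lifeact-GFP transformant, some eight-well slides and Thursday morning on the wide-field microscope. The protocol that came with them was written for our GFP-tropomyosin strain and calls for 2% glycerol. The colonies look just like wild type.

Can I reuse that medium? The promoter is the same, but the protein differs. Glycerol puts tropomyosin near its native level, whereas it makes enough Lifeact to stabilize cables. I'd get elongation around six times too slow, and those healthy colonies would never warn me.

I need expression below derepression, so I'll make minimal medium with 2% threonine to induce and 0.01% glucose to hold induction down. That should keep cables visible and bring back most of their movement.

Tomorrow I'll seed wells at 0.005%, 0.01% and 0.02% glucose, with equal spores and volumes, and leave them overnight at 28°C. I'll film the dimmest usable well in its own medium, every 150 ms for 45 s. From cables that hold focus, I'll take length change per second in each direction, plus length before disassembly.

I'm hoping for 0.4–0.6 µm/s and 2–5 µm. Since the recipe has slim backing and may leave some slowing, I'll also grow the tropomyosin strain in its own glycerol well as my benchmark.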